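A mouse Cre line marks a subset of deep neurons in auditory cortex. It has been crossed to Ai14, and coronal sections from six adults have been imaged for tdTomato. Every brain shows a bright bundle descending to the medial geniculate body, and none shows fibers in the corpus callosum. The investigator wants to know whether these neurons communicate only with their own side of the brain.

Start with how an axon becomes visible. Roughly, the signal in a patch of tissue equals the label per axon multiplied by the number of axons there. We see a pathway when that product rises clearly above background.

In a bundle, many faint axons add up. A thin axon traveling alone must clear the background by itself. The geniculate bundle can therefore be bright while an entire scattered pathway stays invisible, and more mice only repeat the same threshold. The cross also labels both hemispheres, so any arriving branches mingle with identically colored local ones.

The experiment must therefore put more label in each axon, and put it on one side only.

1. Inject a strongly expressing Cre-dependent virus of a second color into one auditory cortex. Start with 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, and wait three to four weeks. This step matters most.
2. Because a small injection may miss the cells that cross, include large ones and read each result against injection size.
3. Because areas can differ, inject several source areas in separate animals.
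4. Because branches may be visible when the crossing is not, image serial sections through the opposite cortex as well as the callosum, beginning at the mirror position.
5. Because stray labeling would supply misleading axons, confirm that green cell bodies are also red and lie only in the intended layer and hemisphere.

Green branches on the far side then demonstrate a projection. If there are none, report the areas and injection sizes tested, and support any claim of absence independently, for example by reconstructing single axons labeled with biotinylated dextran amine. Until then, write that callosal axons were not detected and a crossed projection is not excluded.

This brightness account is the likely explanation, but expression, membrane targeting and imaging have not been disentangled. How often reporters miss pathways is unknown, so compare red with green in your own sections.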